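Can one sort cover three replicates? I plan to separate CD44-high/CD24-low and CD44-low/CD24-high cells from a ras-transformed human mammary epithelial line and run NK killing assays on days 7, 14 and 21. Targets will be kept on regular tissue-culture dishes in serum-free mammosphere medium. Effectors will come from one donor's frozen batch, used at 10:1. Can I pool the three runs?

Best answer: People will bring up donor variation, but your single batch removes that. Pooling also assumes that the targets stay constant, and you're relying on an enrichment condition to ensure it. Conditions that decide which cells survive don't necessarily stop those cells changing, especially in another format.

Your medium enriches stem-like cells in suspension. On dishes, it can let them make epithelial CD44-low/CD24-high cells within a fortnight, while the sorted non-stem cells die off. Later runs could lose their control, and you'd mistake changing targets for assay noise.

Keep both attached in DMEM:F12 (1:1) plus 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. Both phenotypes can last about a month in that. Nobody knows why, and other labs' experience is mixed, so stain for CD44 and CD24 before every run. Pool only runs whose profiles still match the starting ones, and report them as repeats from one sort.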